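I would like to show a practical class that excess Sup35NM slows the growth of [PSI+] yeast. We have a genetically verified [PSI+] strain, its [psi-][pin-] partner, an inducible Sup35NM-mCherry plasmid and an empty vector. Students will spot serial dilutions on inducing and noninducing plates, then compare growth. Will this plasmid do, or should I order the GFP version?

Rejecting this plasmid would mistake an imaging failure for a loss of activity. Overexpressed Sup35NM-mCherry usually looks diffuse even in [PSI+] cells, so diagnosing the prion by microscopy calls for Sup35NM-GFP and a known positive. Your students, however, are measuring growth in strains whose status is settled. The mCherry fusion increases toxicity in [PSI+] cells, as the GFP fusion does, and nobody needs to see foci. Use the plasmid you have, spot both strains with it and with empty vector, and compare growth with and without induction.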